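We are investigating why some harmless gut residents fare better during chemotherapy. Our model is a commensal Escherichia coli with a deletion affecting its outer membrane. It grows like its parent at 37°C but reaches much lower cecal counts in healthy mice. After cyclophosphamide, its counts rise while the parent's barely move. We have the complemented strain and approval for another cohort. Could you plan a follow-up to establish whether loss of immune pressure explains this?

Design the cohort to separate immune suppression from a fall in body temperature. An envelope mutant may cope at 37°C yet struggle near 38°C, which mice approach each night. Cyclophosphamide can lower their temperature by around a degree. That could help only the mutant, since the parent had little heat stress to escape. Support for this mechanism is slim and comes from fungal lung work, so test it in your system.

1. Start at the bench. Compare parent, mutant and complement at 36, 37, 38 and 39°C, adding your usual culture temperature if different. Run both broth curves and spotted dilutions, as either could understate a defect.

2. Check filled inner and outer wells with a calibrated probe. Aim to be within 0.2°C of target.

3. Compute the mutant-to-parent growth rate ratio at each setting in three or more independent runs. Map any decline at 0.5°C intervals and confirm that the complement corrects it.

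4. Log core temperature around the clock in vehicle and drug groups, from before dosing until sampling. Suspect confounding if the ratio is poorer at the vehicle animals' temperatures. Unchanging relative growth and viability over that span argue against it.

5. If the mutant is heat sensitive, include a drug-treated group warmed to match the controls' daily core temperature cycle. This is your most informative group.

6. For each group, subtract mean log10 mutant burden from mean log10 parent burden. A gap that reopens with warming points to temperature. One that stays closed points to immunity or another drug action. An interaction test on your original groups cannot separate these.

Cyclophosphamide also injures the gut lining and shifts the microbiota. Before crediting immunity specifically, seek rescue with a targeted depletion, confirming both that the cells are gone and that core temperature is unaffected.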